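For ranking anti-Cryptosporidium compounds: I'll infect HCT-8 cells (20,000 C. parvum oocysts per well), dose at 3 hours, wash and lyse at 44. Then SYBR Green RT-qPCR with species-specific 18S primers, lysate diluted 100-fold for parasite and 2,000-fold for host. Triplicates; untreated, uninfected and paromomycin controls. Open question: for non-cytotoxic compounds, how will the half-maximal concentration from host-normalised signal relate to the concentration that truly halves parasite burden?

Parasite 18S rRNA is abundant and roughly tracks parasite numbers, while host 18S corrects for monolayer and lysate recovery. The different dilutions are constant factors that cancel against untreated wells. SYBR Green also reports primer dimers and misprimed products, but these would need to approach the half-inhibited signal, only one cycle later than untreated, to shift the midpoint much. With this inoculum, two days' growth and specific primers, background should lie many cycles later, as the uninfected wells will show. Ten cycles would mean roughly 0.1% of the signal.

For non-cytotoxic compounds, the measured half-maximal concentration should therefore closely match the concentration that halves parasite burden, and is suitable for ranking.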